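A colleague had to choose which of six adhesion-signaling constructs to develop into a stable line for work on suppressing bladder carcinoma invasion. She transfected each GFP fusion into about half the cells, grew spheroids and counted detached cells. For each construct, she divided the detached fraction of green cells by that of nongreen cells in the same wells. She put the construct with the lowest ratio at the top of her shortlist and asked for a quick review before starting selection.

The shortlist cannot yet support that choice. A low ratio can mean that a construct holds expressing cells in place, or that it drives their neighbors away. Both populations share contacts, matrix and medium, and the nongreen cells may carry most of the response. Her leading suppressor could therefore be a promoter of detachment. Rescaling by a GFP-only ratio would leave the ranking exactly as it is.

She should rebuild the ranking against spheroids transfected with GFP alone and cultured apart, with comparable diameter and transfection efficiency. If none were grown alongside the originals, the experiment needs repeating.

In every condition, she should log each cell's GFP status and whether it lies inside, at the rim or free of the spheroid. Dividing free cells by counted cells gives three fractions: one overall, one for nongreen cells and one for green cells. From each she subtracts the corresponding GFP-only fraction. These differences remain defined when controls shed nothing, although finding a suppressor requires conditions in which controls do shed cells.

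The overall difference should set the ranking, with the most negative value first. The other two show where each effect lies. A construct that leaves green cells attached but raises total detachment comes off the list. She should calculate the differences separately for each independent transfection and use pilot variability to decide how many repeats will distinguish the candidates.

For the finalists, she should compare junctional E-cadherin against the same controls in the same three populations, at equivalent positions and exposures, without using adjacent dark cells for normalization. Vimentin and N-cadherin can expose a partial transition that E-cadherin misses. Circularity, calculated as 4π × area/perimeter², can reveal strands that add little area.

Finally, a change among nongreen cells does not prove communication between cells, because some may have shed the plasmid. She can test that by adding separately labeled, never-transfected cells to candidate and control spheroids and counting how many leave. Her original comparison is usable only where nongreen cells demonstrably behave like those in the control wells.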